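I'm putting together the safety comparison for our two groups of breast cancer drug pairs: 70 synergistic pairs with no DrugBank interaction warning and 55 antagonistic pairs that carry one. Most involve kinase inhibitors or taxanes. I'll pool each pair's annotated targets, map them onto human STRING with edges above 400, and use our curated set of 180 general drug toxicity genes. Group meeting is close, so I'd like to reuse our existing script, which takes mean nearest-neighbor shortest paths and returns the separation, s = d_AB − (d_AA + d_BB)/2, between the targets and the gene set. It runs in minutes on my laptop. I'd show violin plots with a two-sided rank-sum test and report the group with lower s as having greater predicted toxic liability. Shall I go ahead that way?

The comparison works only if a lower s reflects where a pair's targets lie, independently of how many have been annotated. Pooling is the first place that could fail. Kinase inhibitors can have dozens of listed targets, whereas taxanes have relatively few, centred on tubulins, so any difference in drug composition could give the groups different target counts.

Mapping onto STRING may lose a few proteins, but well-characterised cancer targets should mostly survive. The 400 cutoff is conventional and common to both groups, so it needs no change. It does, however, leave heavily studied kinases with many edges, placing them close to almost any gene set.

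The script then turns those properties into distance. In the usual calculation, d_AB includes the distance from each of the 180 toxicity genes to its nearest target, and those terms dominate the average. Adding targets can only shorten them or leave them unchanged. Subtracting the within-set distances does not reliably correct this: d_BB is constant, and a larger d_AA lowers s, so scattered targets can score as more toxic without being any closer to the toxicity genes. A group difference could therefore arise from target number, connectivity or spread alone. Whether it does here is unknown.

The scores finally enter a rank-sum test. Groups of 70 and 55 pose no difficulty, but pairs sharing a drug also share targets, so recurring drugs could make the p value too small. The labels limit the interpretation as well, because synergy and warning status change together, and an interaction warning may reflect drug metabolism that target proximity does not capture.

There is high confidence that raw s cannot support the toxic liability claim, although its direction may survive adjustment. The plan should be to reuse the distance code for the mean distance from each target to its nearest toxicity gene, expressed as a z score against about 1,000 random target sets matched for size and degree. Computing each protein's nearest toxicity distance once keeps this a laptop job. The violins should show those scores as network proximity to toxicity genes, with a check that the difference survives omitting each frequently used drug in turn.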